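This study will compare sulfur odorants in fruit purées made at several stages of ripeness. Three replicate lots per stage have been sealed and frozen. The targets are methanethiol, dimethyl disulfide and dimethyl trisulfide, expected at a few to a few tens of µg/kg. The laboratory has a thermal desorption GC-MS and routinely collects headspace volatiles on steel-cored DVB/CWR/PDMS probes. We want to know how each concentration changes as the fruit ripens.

The routine probes would put steel in the vial with an easily oxidized thiol. Even with carbon in the coating, such probes can miss methanethiol entirely, and steel-cored samplers may inflate polysulfide signals. Oxidation on the metal is a plausible but unproven cause. We will therefore use a thin-film SPME device for surface area together with one glass-jacketed PDMS stir bar for capacity.

**Sampler check.** Findings differ between laboratories, so we will first run both the pair and the probe on purée spiked near 10 µg/kg. Higher spikes can hide failure. We will add methanethiol alone, because mixed standards conceal conversion, and look for disulfide and trisulfide increases over unspiked purée.

**Extraction.** Both devices will be conditioned under nitrogen at 230 °C for one hour, or three hours between uses. They will hang at a fixed depth above 3 g of purée and internal standard in a sealed 20 mL vial for 150 minutes at 40 °C. Samples will remain unstirred, an untested precaution against oxidation. During setup we will compare 60 to 180 minutes, stopping where signals plateau or precision deteriorates.

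**Measurement.** The devices will share one desorption tube, run splitless at 50 mL/min. The program will hold 30 °C for 1.5 minutes, rise at 100 °C/min to 240 °C and hold for five minutes. A Tenax TA trap at −10 °C will then be heated to 240 °C for five minutes, injecting splitless onto a 60 m wax column. These settings are serviceable but not optimized.

**Reporting.** We will calibrate in purée. Detection and quantitation limits will be 3σ/S and 10σ/S, with σ the standard deviation of the lowest standard's response and S the slope. Any claim below 5 µg/kg will require confirmation with spikes.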